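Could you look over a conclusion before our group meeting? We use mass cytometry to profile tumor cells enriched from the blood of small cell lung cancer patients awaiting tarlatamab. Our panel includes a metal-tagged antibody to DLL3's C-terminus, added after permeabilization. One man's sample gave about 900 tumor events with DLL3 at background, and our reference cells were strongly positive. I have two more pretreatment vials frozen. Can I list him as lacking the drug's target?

The natural first move is to thaw a vial and collect more events with the same panel. Save it, because that antibody reads the cytoplasmic tail, whereas tarlatamab binds the extracellular domain. Altered splicing could remove your epitope and spare the drug's. Neither extra events nor reference cells would expose that.

For the meeting, list him as "cytoplasmic epitope not detected, drug binding undetermined."

Use one vial for surface staining before permeabilization. Choose an extracellular antibody, preferably sharing tarlatamab's epitope, and validate it in your protocol. Set background with healthy donor blood, and retain DLL3-only, CD45-negative events.

Enrich tumor cells from the other vial for RNA. Amplify and sequence the tail-encoding region beside your positive reference, since total expression cannot distinguish isoforms.

Surface signal together with altered tail splicing would point to a false negative. Two negative stains and scant transcript would support low expression in the sampled cells.

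This explanation rests on very little clinical evidence, and the checks are not clinically validated. He may well have low DLL3, but your present stain alone should not cost him treatment.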